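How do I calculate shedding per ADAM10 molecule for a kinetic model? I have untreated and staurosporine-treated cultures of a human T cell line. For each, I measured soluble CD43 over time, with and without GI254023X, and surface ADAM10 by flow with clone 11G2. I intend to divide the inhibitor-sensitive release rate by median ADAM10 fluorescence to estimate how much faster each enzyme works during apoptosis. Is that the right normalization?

Your denominator could inflate the answer enormously. T cells undergoing apoptosis can lose nearly all 11G2 staining just as ADAM10-dependent shedding climbs. Phosphatidylserine on the outer leaflet probably brings the epitope so close to the membrane that the antibody cannot reach it. Undercounting enzyme tenfold would exaggerate the rate per molecule tenfold.

Get the denominator another way. Sort intact annexin V-positive and annexin V-negative cells and confirm their caspase status. Biotinylate equal numbers on ice with a membrane-impermeant reagent, quench, lyse and collect on streptavidin. Quantify mature ADAM10 on a denaturing blot, with no-biotin and cytosolic-protein controls.

Calculate R = (apoptotic band − its background) / (live band − its background). Then divide the apoptotic-to-live ratio of inhibitor-sensitive CD43 release per cell by R, allowing for the fraction of each culture that is actually apoptotic.

Do not assume R equals one, since masking is inferred and constant abundance has not been shown. Loss of 11G2 signal cannot serve as your activated fraction either, because the clone also binds open ADAM10.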